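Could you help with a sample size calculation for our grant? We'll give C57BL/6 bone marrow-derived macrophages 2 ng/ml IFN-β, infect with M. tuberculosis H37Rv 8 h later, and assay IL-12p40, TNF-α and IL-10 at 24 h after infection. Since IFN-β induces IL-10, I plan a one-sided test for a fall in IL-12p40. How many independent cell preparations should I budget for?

Your test points the wrong way. An 8 h lead raises IL-12p40 and, less strongly, TNF-α, even as IL-10 climbs. The fall you expect comes with addition at infection, so its size cannot set your sample size.

Pilot IFN-β at 12, 8 and 0 h before a shared infection in several preparations, each schedule with infected vehicle controls, and harvest 24 h after infection. Use each schedule's log treated-to-vehicle ratios to estimate its own effect and standard deviation. Then power the pretreatment comparison for an increase and the simultaneous comparison for a decrease.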